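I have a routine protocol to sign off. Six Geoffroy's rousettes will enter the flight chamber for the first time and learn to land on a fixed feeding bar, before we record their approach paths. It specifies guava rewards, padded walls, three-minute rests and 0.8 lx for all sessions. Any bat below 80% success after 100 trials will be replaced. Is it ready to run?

Injury from hitting a wall is the obvious concern, and the padding covers that. I'm less comfortable with one setting serving for both teaching and measurement. Knowing that animals can work with very little sensory information doesn't tell me that they can learn with so little, because experience may be supplying the rest.

Their relative, the Egyptian fruit bat, may fail to learn a perch at about this light level, yet can use one first learned in a lit room. It probably memorises the space visually. I don't know that Geoffroy's rousettes share the difficulty, but if they do, our replacement rule will discard sound animals and put new ones in the same predicament.

I'll ask for an amendment so that learning comes before dimming. With the bar in its final place, bats will train at about 28 lx to 80% success on two consecutive days, then retrain to that mark at 0.8 lx before recording. As this is a different species, I'd also pilot the original schedule on a few animals. If lighting is the obstacle, they should trail the others after equal practice. Any that stall will get lit training before we consider replacing them.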